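A reference that acts like the thing being tested can conceal it. Antiviral coatings, for example, are often judged against bare stainless steel. During long wet contact, the steel itself can sharply reduce recoverable virus, so a working coating appears to fail until inert plastic is included.

Researchers inducing feelings of detachment face a similar problem when controls watch a nature video alone in dim light. That experience raises detachment too, narrowing the difference between groups. Neither baseline is as idle as it looks.

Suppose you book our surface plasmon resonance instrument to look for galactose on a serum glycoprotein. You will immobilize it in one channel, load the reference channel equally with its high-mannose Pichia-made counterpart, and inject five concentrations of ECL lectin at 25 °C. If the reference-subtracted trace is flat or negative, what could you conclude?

Your reference channel occupies the position of the steel or the video. Any lectin bound there is deducted automatically, so a galactosylated sample could seem to have none. You could conclude only that it binds no more than the reference.

On sandwich arrays, yeast protein showing only high-mannose glycans can bind ECL, GSL-1 and EEL, with ECL even favouring it over a galactosylated form. Mannose cross-reactivity may be responsible. Evidence from different labs is inconsistent, and on our instrument it remains a suspicion.

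Please inspect both raw traces against an empty, blocked channel. Then use your own protein, digested with β1-4-galactosidase, as the reference, with removal verified and loading matched. If it carries the ligand, a mock digest should bind more ECL.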